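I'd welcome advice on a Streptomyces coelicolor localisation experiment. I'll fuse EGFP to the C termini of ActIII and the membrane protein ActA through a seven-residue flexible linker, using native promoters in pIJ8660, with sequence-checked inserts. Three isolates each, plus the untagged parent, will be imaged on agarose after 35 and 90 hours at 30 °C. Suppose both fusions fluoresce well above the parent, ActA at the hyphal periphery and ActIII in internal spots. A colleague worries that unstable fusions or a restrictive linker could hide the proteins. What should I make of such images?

Your colleague's worry would matter most if the cells were dark, because you could not then distinguish poor expression from degradation or failed EGFP folding. In the result you describe, both fusions are well above the parent, so enough EGFP is being made, folding and maturing to be seen. A seven-residue flexible linker is an ordinary choice, and the signal shows that it permits fluorescence here.

Partial cleavage is still possible, but released EGFP would spread through the cytoplasm. To account for your images it would have to supply most of the signal, and you would then see similar diffuse fluorescence in both strains. It would not outline the hyphae in one and form spots in the other. An anti-GFP western blot would measure any cleavage, but you don't need one to recognise those patterns.

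I would also consider autofluorescence, since S. coelicolor can be appreciably fluorescent, especially in older, pigmented mycelium. Your untagged parent addresses that, provided you compare it at the same age and settings. The background would have to rise greatly, and in a different place for each construct across independent isolates, to mimic this result. That is unlikely.

I would take the images as good evidence that both fusions are expressed and visible, with ActA-EGFP at the cell periphery, as expected for a membrane protein, and ActIII-EGFP concentrated in cytoplasmic foci. There is no reason to redesign the linker. Describe the patterns at each time point as the localisation of the tagged proteins. If you later want to claim that the spots are working sites of actinorhodin synthesis, you would need further evidence, such as complementation of an actIII mutant and colocalisation with another pathway enzyme.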